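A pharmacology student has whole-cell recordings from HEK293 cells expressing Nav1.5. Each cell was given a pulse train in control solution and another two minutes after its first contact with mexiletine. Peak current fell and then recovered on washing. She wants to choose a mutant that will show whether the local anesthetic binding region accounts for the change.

Peak current is I = N × P × i, the product of surface channel number, open probability and unitary current. Day-long exposure can raise current, apparently through N, and that effect calls for Y1767A because it survives F1760A. Here, two minutes leaves little time for N to change, and the reversible fall reflects acute block. F1760A is therefore the right mutant.

For simple one-site block, I(drug)/I(control) = 1/(1 + concentration/IC50). Fit this across concentrations for wild type and F1760A at matched availability. A higher mutant IC50 supports the region's involvement.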